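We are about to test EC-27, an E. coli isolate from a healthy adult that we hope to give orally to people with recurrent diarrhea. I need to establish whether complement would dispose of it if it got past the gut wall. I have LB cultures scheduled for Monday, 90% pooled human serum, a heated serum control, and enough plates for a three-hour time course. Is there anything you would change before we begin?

Yes, grow a second set on Monday in M9 with 0.4% glucose, from washed starters. The preceding medium can reverse your conclusion, with cells dying in serum after LB yet multiplying after M9. Assay both sets at matched growth phase, with no recovery in broth, and judge EC-27 on whichever gives the larger ratio of final to initial colonies. Then, if you can, test it straight from the feces of mice carrying only that strain, without culturing. The little evidence available suggests that those cells will look more like your M9 set.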